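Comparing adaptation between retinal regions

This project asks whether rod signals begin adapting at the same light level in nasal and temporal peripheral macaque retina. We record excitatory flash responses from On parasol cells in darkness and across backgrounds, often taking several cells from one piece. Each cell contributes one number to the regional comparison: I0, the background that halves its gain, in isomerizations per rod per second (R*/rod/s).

1. Take all dark responses first, at several flash strengths, preferably in fresh tissue. Weak dark responses are nonlinearly suppressed, and backgrounds appear to lessen this afterward, including those shown to earlier cells.
2. Immediately record fixed flashes on 0.05 R*/rod/s, and repeat after every test background. Responses there scale linearly. Rechecking darkness could hide rundown even with negligible bleaching, and in an ascending series, hidden rundown lowers the apparent I0.
3. Keep test responses similar and unsaturated, subtract each preflash baseline and divide by flash strength. Wait for this gain to plateau, since maintained activity can settle much later.
4. Drop stretches where reference gain shifts persistently beyond trial-to-trial uncertainty. Otherwise, unequal tissue health could resemble a regional difference.
5. Fit gain against background I with G = Gmax/(1 + I/I0), leaving Gmax free. Dark gain lies slightly below the peak, so fixing Gmax to it biases I0.
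6. Confirm that reference responses are linear and repeatable in both regions before comparing I0. The reference level is a working choice based on few cells.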